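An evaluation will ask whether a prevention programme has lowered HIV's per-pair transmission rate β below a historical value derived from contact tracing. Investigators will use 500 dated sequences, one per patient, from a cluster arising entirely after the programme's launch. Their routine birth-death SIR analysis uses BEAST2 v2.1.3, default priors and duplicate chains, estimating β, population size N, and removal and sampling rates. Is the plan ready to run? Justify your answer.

Model answer. Repeated samples from one patient could be mistaken for transmissions, but each person contributes only once. The weak point is that a number extracted from a product will be compared with one measured by another method. A fit can apportion a product wrongly between its factors at little cost, and because the benchmark doesn't share that error, the discrepancy looks like a real change.

Here early growth informs βN, and the software must apportion it. This version, left at its default priors, can underestimate β about tenfold while overestimating N about fivefold, even if duplicate chains agree. The source of that direction has not been identified. A useless programme could therefore appear to cut transmission by about 90%.

The plan needs validation first, particularly as evidence from other laboratories is mixed and no fixed correction is justified. The investigators should simulate 500-sequence alignments with β held at the historical value and see whether their analysis reports a spurious fall. They should analyse the same alignments, and the real one, by approximate Bayesian computation with a tree-shape kernel, averaging about ten trees per proposal over about 10,000 steps. That method is typically better for β and N, whereas BEAST2 should be retained for removal and sampling. A reduction should be reported only if the kernel estimate supports it and it exceeds the errors seen when β is unchanged.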